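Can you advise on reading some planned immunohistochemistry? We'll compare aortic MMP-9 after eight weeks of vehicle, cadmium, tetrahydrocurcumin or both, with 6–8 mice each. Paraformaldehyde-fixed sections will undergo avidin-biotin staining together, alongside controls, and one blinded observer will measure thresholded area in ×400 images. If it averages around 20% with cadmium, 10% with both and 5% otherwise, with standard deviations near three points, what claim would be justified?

Your key comparison is the ten-point gap between cadmium alone and the combination. With standard deviations near three and 6–8 mice per group, its standard error is roughly 1.6 points, giving a 95% interval of about 6.5–13.5 points. The five points remaining above baseline are also probably real.

Thresholded area does depend on where the cutoff sits, and an observer can drift between readings. To create your result, though, that drift would have to favour one group by about ten points. With a blinded observer reading in mixed order, it mostly adds scatter, which is already included in your standard deviations. Staining everything together removes the other obvious source of a group-wide shift. I'd use one threshold set from the controls, but I wouldn't doubt the finding on this ground.

Avidin-biotin detection can also pick up endogenous biotin, and a mouse primary can bring background from tissue immunoglobulin. Either would have to rise markedly with cadmium and fall with treatment to explain the pattern. That is unlikely if your negative controls, including sections from cadmium-treated mice, are clean.

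You would be justified in saying that cadmium increased aortic MMP-9 immunoreactive area, and that tetrahydrocurcumin co-treatment substantially but incompletely attenuated the increase, with no apparent effect on its own. The stained area was halved, which removes about two-thirds of the cadmium-associated excess, and you can support this with the interaction term in a two-way analysis. Keep the wording to immunoreactive area, because it isn't proportional to protein amount and most antibodies don't distinguish latent from active enzyme. Claims about MMP-9 activity, or about how the compound produces the reduction, would need separate measurements.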